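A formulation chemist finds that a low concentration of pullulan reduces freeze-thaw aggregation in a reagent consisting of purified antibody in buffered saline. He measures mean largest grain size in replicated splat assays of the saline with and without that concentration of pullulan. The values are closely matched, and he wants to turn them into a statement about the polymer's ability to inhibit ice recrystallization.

Annealing coarsens buffer ice to grain size B. An additive multiplies this by a, so the usual ratio is aB/B = a.

Cells can introduce their own factor, c, and a joint factor, j. Comparing additive plus cells with cells alone then gives acjB/(cB) = aj. Thus a cell suspension can show inhibition even when a equals one, and needs both comparisons.

This reagent contains only antibody, saline and polymer, so neither cell factor arises. The chemist should calculate the usual ratio with its uncertainty and, finding it near one, report no detectable inhibition by pullulan at that concentration.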